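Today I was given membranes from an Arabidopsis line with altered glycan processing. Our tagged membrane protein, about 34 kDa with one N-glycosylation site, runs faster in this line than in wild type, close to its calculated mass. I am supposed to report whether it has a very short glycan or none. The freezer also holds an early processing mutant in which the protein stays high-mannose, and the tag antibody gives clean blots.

Above all, I need Endo H and PNGase F digests of the high-mannose sample in adjacent lanes. They give me the same protein with one GlcNAc and with none. By mass I would expect a 0.6% difference to vanish, but the Endo H band can sit perceptibly higher. There is little evidence on how general that is, so I must see it repeat on my own gels.

I will denature in 1% SDS at room temperature to limit aggregation, add nonionic detergent ahead of PNGase F, and take both reactions to completion. My lane order will be untreated, Endo H, PNGase F, unknown and PNGase F-treated unknown, all as thin, comparable bands.

If the standards separate, an unknown level with the lower one favors no glycan, and anything slightly higher suggests a remnant. If they overlap, this gel cannot answer the question. A shift in the last lane would confirm sugar, but an unmoved band settles nothing, because plant core α1,3-fucose and single GlcNAc stubs both defeat PNGase F.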